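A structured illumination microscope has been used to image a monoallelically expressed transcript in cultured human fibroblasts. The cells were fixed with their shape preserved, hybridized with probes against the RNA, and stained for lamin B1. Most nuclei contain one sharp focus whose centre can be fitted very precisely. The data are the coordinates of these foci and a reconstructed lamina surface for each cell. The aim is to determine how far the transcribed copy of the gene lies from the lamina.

Start with what produces the image. The probe binds RNA, so a focus appears at a position r where that RNA is concentrated. The active gene occupies a position g. Write r = g + e, where e is the offset between them.

If the focus consists of nascent transcripts, e is small. If it consists of RNA that has accumulated elsewhere, e can reach micrometres. Both cases can give one sharp focus, and the inferred lamina distance can be wrong by as much as the length of e. Finer optics improve the estimate of r while leaving e unknown. The gene therefore needs its own label, and the procedure follows from that.

1. Labelling DNA by hybridization requires denaturation, so secure the RNA signal first. Apply a biotinylated probe to undenatured cells and deposit tyramide. Run an RNase control and, preferably, a transcript known to stay at its locus.
2. Permeabilize again briefly, denature, and add a locus probe in a second colour. Collect stacks and retain nuclei showing both alleles, since a missed allele could mimic displacement.
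3. Calculate d = √(Δx² + Δy² + Δz²) in micrometres between the RNA centre and each allele's centre, and keep the smaller value. Because either allele could be the source, this is a lower bound on the offset.
4. Derive a proximity cutoff from your resolution, and verify that the control transcript falls inside it.
5. Report the distribution of d and the fraction inside. Treat nuclei with several foci separately, as they may reflect biallelic expression or released RNA.
6. If d is consistently small, take the adjoining DNA signal as g and measure to the lamina.
7. If d is often large, g is unidentified. A validated transcript from a tightly linked gene can substitute, provided imprinting is independently established.

Evidence for such offsets is narrow and supplies no direction for e. You cannot subtract a standard correction, and must check your own transcript in your own cells.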